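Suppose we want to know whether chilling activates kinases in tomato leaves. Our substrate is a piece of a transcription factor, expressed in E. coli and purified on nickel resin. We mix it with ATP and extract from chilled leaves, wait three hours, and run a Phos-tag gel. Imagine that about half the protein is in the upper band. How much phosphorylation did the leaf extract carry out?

Measure the starting shift before you credit the extract with anything. Bacteria can phosphorylate the protein they make for you, even without a kinase domain in it, so that upper band may predate your experiment. We know little about how often, which is why you test every preparation. If the stock has a slow band that phosphatase removes, treat the batch, provided your kinase needs no priming phosphate. Then repurify it so the phosphatase cannot undo your reaction. Some shift may survive, so score slow/(slow + fast) at the end minus the same fraction at time zero.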